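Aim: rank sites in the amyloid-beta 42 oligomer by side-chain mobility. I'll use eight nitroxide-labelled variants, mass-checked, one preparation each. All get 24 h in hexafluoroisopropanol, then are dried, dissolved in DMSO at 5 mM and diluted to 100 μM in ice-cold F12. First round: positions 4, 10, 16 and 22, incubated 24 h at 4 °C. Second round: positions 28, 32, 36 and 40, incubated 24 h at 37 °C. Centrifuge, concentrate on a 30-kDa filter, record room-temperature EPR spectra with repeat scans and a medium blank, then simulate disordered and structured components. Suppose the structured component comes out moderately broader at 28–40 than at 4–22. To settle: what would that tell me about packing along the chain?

A broader structured component normally means slower nitroxide motion or stronger coupling between nearby spins, and tighter packing of the hydrophobic C-terminus would be plausible. But reading it that way requires all eight labels to report on the same kind of assembly.

Your two rounds are unlikely to meet that requirement. Positions 4–22 are incubated at 4 °C and positions 28–40 at 37 °C, so the comparison splits exactly where the temperature changes. At 100 μM, amyloid-beta 42 forms mostly small oligomers in cold F12, whereas a day at 37 °C favours larger, more β-rich protofibrils and fibrils. Centrifugation removes big aggregates but can leave protofibrils, which the 30-kDa filter retains. Recording at room temperature won't undo that history. These assemblies can have both more restricted side chains and closer spins, easily enough to produce moderate broadening. Separating out the disordered component doesn't help, because the structured state itself may differ.

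I also considered ordinary variation between preparations, since you have only one of each and repeat scans measure only instrument noise. That could reorder sites with similar spectra, but independent scatter is unlikely to shift four variants together. The systematic temperature difference is the much larger concern.

The result would therefore not establish that residues 28–40 pack more tightly than 4–22. Position and assembly state are inseparable here, and you have only tentative rankings within each round. Remake 28, 32, 36 and 40 at 4 °C alongside at least one first-round variant, and check that their size distributions match by size exclusion or microscopy. Preparing position 16 at 37 °C as well would show how much temperature alone contributes. If the difference persists under matched conditions, including after dilution with unlabelled peptide to suppress spin–spin broadening, you can reasonably conclude that the C-terminal side chains are more restricted.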